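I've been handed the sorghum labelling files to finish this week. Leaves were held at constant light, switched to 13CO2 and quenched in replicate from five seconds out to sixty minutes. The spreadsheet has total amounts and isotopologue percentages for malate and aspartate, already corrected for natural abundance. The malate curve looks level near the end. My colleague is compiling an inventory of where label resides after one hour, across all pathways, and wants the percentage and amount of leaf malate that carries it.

My first thought is to use 100 minus the unlabelled percentage, m0, at sixty minutes. Would that count anything it shouldn't?

It could if I were being asked for the C4 cycle pool. Non-photosynthetic malate can label over minutes, making the late value merely a ceiling on that pool. For that job I'd regress malate m0 on aspartate m0 across the individual 0–20 s samples and take 100 minus the intercept. With reports as mixed as they are, I'd also check how far apart the estimates were in these leaves.

But this inventory covers all pathways at one hour. Malate that labelled slowly belongs in it just as much as malate that labelled at once, and excluding it would leave real label unaccounted for.

So I'll go ahead with the direct calculation. For each sixty-minute leaf, I'll take 100 − m0 as the percentage and total malate × (100 − m0)/100 as the amount. I'll send the means and confidence intervals under the heading "malate labelled after one hour".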